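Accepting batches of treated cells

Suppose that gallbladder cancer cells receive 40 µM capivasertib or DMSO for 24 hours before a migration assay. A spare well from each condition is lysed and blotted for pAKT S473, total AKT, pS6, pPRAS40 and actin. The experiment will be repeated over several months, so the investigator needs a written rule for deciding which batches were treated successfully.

Pass a batch when pS6 and pPRAS40, each divided by actin, fall relative to matched vehicle and actin shows even loading. Allow reduced total AKT, but do not require it. Sustained exposure to ATP-competitive inhibitors such as capivasertib can lower AKT protein itself, so demanding a constant band can discard successful treatments. Phosphorylated AKT usually rises although the drug-bound kinase is inactive, but it can fall in some settings. Set its expected direction, and all numerical limits, from about three independent pilots before measuring migration.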